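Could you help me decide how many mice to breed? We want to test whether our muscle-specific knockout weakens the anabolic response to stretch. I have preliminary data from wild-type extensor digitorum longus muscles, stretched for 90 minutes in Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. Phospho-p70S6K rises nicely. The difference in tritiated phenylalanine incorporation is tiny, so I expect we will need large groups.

Strong phosphorylation with nearly flat incorporation in Krebs-Henseleit points first to your bath. Even with those supplements, it can hide the whole synthesis response. A power calculation on these data could have you breeding a large colony with no detectable wild-type response for the knockout to weaken.

1. Repeat the wild-type pilot in high-glucose DMEM (25 mM glucose), which supports increases in both signaling and synthesis. That advice rests on one laboratory's work, so verify it on your rig.
2. Preincubate for 30 minutes, then apply intermittent 15% stretch for 90 minutes, keeping controls at optimal length. Renew the medium half-hourly.
3. Label during the last 30 minutes with 10 µCi/mL ³H-phenylalanine in 2.7 mM total phenylalanine.
4. Proceed only if incorporation itself increases. Redo the blots in DMEM, but do not treat them as proof that the medium works.
5. Use the new effect and variance to power the genotype-by-stretch interaction for the smallest loss you care about. Detecting a halved response takes roughly four times as many mice as detecting its complete loss.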